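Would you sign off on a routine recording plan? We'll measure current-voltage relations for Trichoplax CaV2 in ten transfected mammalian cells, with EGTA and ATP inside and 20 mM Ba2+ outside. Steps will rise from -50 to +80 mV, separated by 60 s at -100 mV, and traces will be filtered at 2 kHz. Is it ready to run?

The plan relies on a pause to return each cell to its starting condition. When waiting fails to reset a system, losses carry forward through the series, and averaging can't remove them because every replicate follows the same order.

All ten of your cells would under-report their later steps, probably agreeing on a peak that lies too far negative. Generous as 60 s at -100 mV sounds, this channel's Ba2+ current goes on shrinking from one pulse to the next. We don't know the reason.

Make one change before you start: add a 50 ms prepulse to -200 mV to every sweep, with no gap before the test step. That halts the decline, and you can begin with 30 s rests. On your first cells, repeat +10 mV with and without it, and proceed once the prepulsed peaks and the leak are steady.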